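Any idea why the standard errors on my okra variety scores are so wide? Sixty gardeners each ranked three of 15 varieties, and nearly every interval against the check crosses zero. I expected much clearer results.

Probably nothing is wrong beyond a small trial. Each variety appeared in only about 12 gardens, so in a Plackett-Luce model you would expect 95% intervals against the check of roughly ±1.3 log-worth units. A variety would need to beat the check nearly four times in five to stand out.

Do count the check's appearances and wins, because a check that is rare, or almost always first or last, widens every interval. Quasi-standard errors from the qvcalc package will reveal that.

For now, treat varieties as random effects and shortlist the best five. Testing those plus the check with the same 60 gardeners gives 30 appearances each and intervals about 40% narrower. Keeping all 15 would take around 240 gardeners to halve the width.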